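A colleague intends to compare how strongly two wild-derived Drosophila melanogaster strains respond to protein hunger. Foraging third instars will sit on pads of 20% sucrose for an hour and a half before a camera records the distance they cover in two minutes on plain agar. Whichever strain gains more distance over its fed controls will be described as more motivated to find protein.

That description would not follow, because the extra distance likely involves thirst. Larvae treated this way drink roughly twice as much, and plain water brings their crawling back to about normal. For each strain, move half of one treated batch to water and half to fresh 20% sucrose for 15 minutes. Match the rinses, and film both alongside equally handled fed controls. Recovery on water alone suggests water balance or sugar load, while recovery on both suggests handling or time. Add this comparison, measure drinking, and judge the strains' protein appetite by yeast intake.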